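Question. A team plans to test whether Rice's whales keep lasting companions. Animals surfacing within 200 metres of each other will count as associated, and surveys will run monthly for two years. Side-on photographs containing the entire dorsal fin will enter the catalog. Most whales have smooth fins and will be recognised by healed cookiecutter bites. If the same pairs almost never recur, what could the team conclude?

Model answer. A fixed entry requirement acts before anyone asks what the excluded material contains. When some good evidence lacks the required property, the losses are systematic, and they multiply if a result needs several items to survive together. Bacterial genome comparisons suffer this way: discarding sequences seen fewer than five times also removes real ones from thinly sequenced samples, and a difference is detected only if its site survives in both isolates.

Here, a recurring pair requires two whales to be recognised on two occasions. The side-on rule protects fin outlines, yet these identities depend on hollows in the skin. Discard the only revealing frame of either animal, and an old companion may become a stranger. The team could not distinguish brief associations from failed recognition.

Oblique views can make depressed bite scars easier to see, probably because shading brings out their relief, although the gain in matches is unmeasured. The team should keep all frames with readable features, including distant and finless ones, and choose the best of each body region from each side and angle. It should grade body marks on focus and contrast, reserve angle and fin visibility for a separate fin score, and rematch before counting pairs.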